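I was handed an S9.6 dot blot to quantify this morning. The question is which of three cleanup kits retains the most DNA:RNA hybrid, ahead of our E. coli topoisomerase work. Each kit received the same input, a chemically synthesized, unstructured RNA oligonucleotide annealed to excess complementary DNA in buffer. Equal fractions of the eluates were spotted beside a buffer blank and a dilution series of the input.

These spots form wherever S9.6 finds a hybrid or an RNA duplex to bind. With DNA from cells, I would worry about folded RNA outlasting RNase A, and would use RNase III and count only what RNase H then removed. Here, though, the sole RNA is an unstructured synthetic strand whose only partner is DNA. Nothing supplies RNA duplexes, so I can read the spots directly. I'll subtract the blank, convert intensities to recovery using the dilution series, and rank the kits.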